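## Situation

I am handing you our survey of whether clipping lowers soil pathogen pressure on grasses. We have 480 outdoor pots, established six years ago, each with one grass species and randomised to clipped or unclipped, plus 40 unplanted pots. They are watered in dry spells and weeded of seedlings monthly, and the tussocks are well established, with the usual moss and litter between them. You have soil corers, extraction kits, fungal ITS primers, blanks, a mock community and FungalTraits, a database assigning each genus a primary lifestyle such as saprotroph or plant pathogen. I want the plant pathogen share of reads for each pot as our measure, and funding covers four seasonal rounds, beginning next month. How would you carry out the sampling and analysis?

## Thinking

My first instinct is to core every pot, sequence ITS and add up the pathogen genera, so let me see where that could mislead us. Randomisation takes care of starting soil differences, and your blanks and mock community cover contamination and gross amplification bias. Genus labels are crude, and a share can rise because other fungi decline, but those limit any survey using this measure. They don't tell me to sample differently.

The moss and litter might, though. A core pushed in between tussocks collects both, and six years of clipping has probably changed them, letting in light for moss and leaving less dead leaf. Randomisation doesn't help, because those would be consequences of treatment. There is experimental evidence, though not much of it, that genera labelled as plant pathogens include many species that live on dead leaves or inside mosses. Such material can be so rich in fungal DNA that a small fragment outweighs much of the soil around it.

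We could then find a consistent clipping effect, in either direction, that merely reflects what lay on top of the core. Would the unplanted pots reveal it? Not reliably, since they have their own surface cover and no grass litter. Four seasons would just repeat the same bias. Scraping the surface would help, but spores and hyphae will be in the soil below too. And the label has a deeper weakness: it says that a genus attacks some plant, and these pots contain moss as well as grass. Your monthly weeding leaves that second host in place. One abundant moss parasite could create the whole clipping effect or hide a real one. I don't know that this will happen, but the reads keep their taxonomic identities, so we can check.

I would record moss cover in every pot, lift off the surface material, and pool three narrow cores from a fixed depth at the tussock edge, using fresh positions each round. I would model the share against clipping, species and season, with pot as a random effect.

Before interpreting it, I would rank the variants by their contribution to the treatment difference and check the identities and known hosts of the leaders. Where the host is unclear, sequencing moss and grass tissue separately from a few pots would help place it. I would then repeat the analysis without fungi that specialise on other plants, and give you both estimates.

We can start next month, but only an effect that remains among plausible pathogens of grass should be reported as evidence about pressure on your grasses.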